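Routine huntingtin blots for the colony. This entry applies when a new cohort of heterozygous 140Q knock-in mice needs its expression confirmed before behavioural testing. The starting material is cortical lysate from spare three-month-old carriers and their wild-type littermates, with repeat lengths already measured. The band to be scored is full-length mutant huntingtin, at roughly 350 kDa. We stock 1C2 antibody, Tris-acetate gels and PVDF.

A hasty report calling these reagents unsuitable would confuse two targets. Trouble arises with exon 1-sized huntingtin at endogenous levels, which 1C2 can miss and PVDF can lose. That target calls for mEM48, which shows soluble fragment and aggregates, plus nitrocellulose. It also needs a repeat-matched exon 1 control, because a 140Q fragment runs near 50 kDa on Tris-glycine gradients but can reach 100 kDa on Tris-acetate. Here we score the full-length protein, so the usual procedure stands.

1. Separate equal amounts of lysate on 3-8% Tris-acetate, because it resolves very large proteins.
2. Wet-transfer to PVDF and stain for total protein, because large proteins can transfer incompletely.
3. Probe with 1C2, because it preferentially recognises the expanded tract in full-length huntingtin.
4. Compare a known carrier with wild type on the same membrane. Reagent performance is inconsistent across laboratories, and these lanes verify ours.
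5. Record only the full-length band, because an empty lower region on this blot cannot exclude a short fragment.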